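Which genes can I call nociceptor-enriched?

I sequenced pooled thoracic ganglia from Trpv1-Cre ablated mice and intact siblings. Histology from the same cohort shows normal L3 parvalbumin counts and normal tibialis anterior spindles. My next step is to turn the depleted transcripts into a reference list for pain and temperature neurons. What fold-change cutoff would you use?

Any cutoff could admit proprioceptor genes. Trpv1-Cre also captures a back muscle proprioceptor subset that expresses Trpv1 before birth. Proprioceptor gene expression varies with muscle target, and back types make up about 60% of mid-thoracic proprioceptors against 10% at L3, so your histology could miss their removal.

Before naming the list, compare genotypes for T6-T9 parvalbumin/Runx3 counts, innervated erector spinae spindles, and VGLUT1 contacts on median motor column cells. The extent of killing has to be measured. If these decline, call the list "Trpv1-lineage-dependent" and localize candidates by in situ hybridization.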